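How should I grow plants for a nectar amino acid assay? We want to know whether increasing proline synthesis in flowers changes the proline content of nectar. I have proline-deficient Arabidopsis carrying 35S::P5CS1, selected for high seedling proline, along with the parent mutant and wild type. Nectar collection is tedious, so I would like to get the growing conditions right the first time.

Plan on mild salt once the plants begin to flower. Seedling values can mislead with this construct: expression may fade around flowering, apparently through silencing, leaving proline near the parent mutant's level. You would then be comparing nectar from two equally deficient sets of flowers. Throwing out the lines that fade might leave nothing to collect.

Split each of your three genotypes into two sets. Give one plain water and the other 100 mM NaCl, or 5.84 g/L, twice a week from flowering onset through the last collection. This can bring floral proline back to roughly normal.

Before collecting, measure free proline in three or more inflorescence samples from each set. You want treated transgenics near untreated wild type and well above the treated parent, which accounts for the plant's own salt response. Use flowers that developed under treatment, and reduce the concentration if wild-type pollen becomes abnormal.

Do that check, because the supporting evidence is narrow and does not cover nectar. Salt might alter secretion itself, so record nectar volume too.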